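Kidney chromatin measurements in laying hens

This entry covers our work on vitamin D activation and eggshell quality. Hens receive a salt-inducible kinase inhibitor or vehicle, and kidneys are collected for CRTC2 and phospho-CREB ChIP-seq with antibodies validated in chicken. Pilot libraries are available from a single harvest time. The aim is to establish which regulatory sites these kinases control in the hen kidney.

1. Assay parathyroid hormone (PTH) and FGF23 between 30 minutes and 24 hours after dosing, including harvest. This matters most, because an inhibitor that raises PTH can produce a hormone-sized response that a vehicle comparison would credit to kidney kinases. Mouse findings vary between labs, so check in hens, even when calcium looks normal.
2. Include matched vehicles, injected PTH, and a second, chemically unrelated inhibitor that leaves PTH unchanged. This separates kinase inhibition from hormone exposure.
3. Establish each treatment's harvest time separately, since the response to injected PTH may fade within an hour.
4. Precipitate CRTC2 to report kinase inhibition and phospho-CREB to report upstream signaling. A compound's negative result counts only if it engaged its target.
5. Calculate treated over vehicle normalized density at each site. Review raw counts, because sparse baselines exaggerate ratios.
6. Score changes common to both inhibitors as probably on-target. Score those limited to PTH and a PTH-raising drug as probably indirect, because they track the hormone.
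7. Repeat under PTH blockade, which should spare only direct effects.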